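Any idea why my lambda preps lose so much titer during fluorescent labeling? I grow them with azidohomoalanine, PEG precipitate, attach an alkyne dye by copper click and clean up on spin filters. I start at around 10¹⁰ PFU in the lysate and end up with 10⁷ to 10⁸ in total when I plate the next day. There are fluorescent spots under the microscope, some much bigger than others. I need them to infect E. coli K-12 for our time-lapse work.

Copper and ascorbate are my first suspects, because together they generate oxidants that inactivate phage. The large spots also suggest clumping. Titer after PEG, after the click, after filtering and the next morning, alongside a copper-free mock, to locate the loss.

1. For copper damage, switch to a sulfonated DBCO dye, which reacts with your azidohomoalanine without a catalyst. Start with 10 to 20 µM for an hour or two at room temperature. If you must use copper, try 0.1 mM with 0.5 mM THPTA and 5 mM each of aminoguanidine and ascorbate for 15 minutes, then clean up immediately.
2. Lambda is unstable without magnesium, so keep 10 mM magnesium sulfate present and never quench with EDTA. SM buffer works for DBCO labeling, provided it contains no sodium azide.
3. Clumps plate as single plaques. Let the PEG pellet resuspend overnight in cold SM, extract residual PEG with chloroform, and spin out debris.
4. Spin filters can trap phage and damage tails, so use gel filtration or dialysis instead.

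Before the time-lapse, compare fluorescent spot counts with PFU, since dead particles still glow, and grow the host with 0.2% maltose to induce the receptor. If infectivity stays poor, lambda with fluorescent protein fused to gpD is an established alternative.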